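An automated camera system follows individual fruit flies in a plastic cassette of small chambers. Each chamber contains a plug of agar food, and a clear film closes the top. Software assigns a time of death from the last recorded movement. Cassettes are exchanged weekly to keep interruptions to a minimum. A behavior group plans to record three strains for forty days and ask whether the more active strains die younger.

The camera registers every death alike, so recorded mortality equals natural mortality plus chamber accidents.

Each chamber, like a sealed microplate well, encloses moist food. Vapor condenses, droplets merge, and the apparent risk of accidents grows with time since loading. Strains tolerate this unequally, so accidents alone could link activity with early death.

It follows that the quantity to control is cassette age. Exchange cassettes every 2–3 days for all strains. Enlarging chambers to keep food moist leaves the water source in place and may disadvantage older flies.

Let fresh plugs cool and lose their surface moisture before covering them. Aspirate flies through crosses in the film into corresponding chambers, and circulate air so the camera lights warm the cassette evenly.

Condensation remains a likely explanation with thin support, so check your own system. Divide each day's deaths by that morning's survivors, and look for rates that rise between exchanges and fall afterward. Inspect the images for droplets. Return to weekly exchanges only if a forty-day pilot of both schedules, alongside vials, supports it for every strain and sex.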